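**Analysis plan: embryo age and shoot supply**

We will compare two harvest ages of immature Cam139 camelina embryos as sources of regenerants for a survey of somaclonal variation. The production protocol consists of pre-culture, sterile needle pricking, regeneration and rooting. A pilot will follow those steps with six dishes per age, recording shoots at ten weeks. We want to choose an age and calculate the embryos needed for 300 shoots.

We first considered whether the pilot omits anything that changes yield. That problem occurs when a pricked-only pilot stands in for pricking followed by Agrobacterium inoculation. With Cam139 and LBA4404/pSB1, it captures less than half the unselected shoot yield, even before any discount. Our production protocol contains no inoculation, so the uninoculated pilot measures the right quantity and will be used without adjustment.

The dish will be the unit of analysis. Its yield will be the shoots present at ten weeks divided by all embryos initially plated. Wounding, media and transfer schedules will match production, and dish positions will be randomised.

We will report the mean yield for each age and the difference between ages, with 95% confidence intervals. If the interval for the difference excludes zero, we will adopt the more productive age. Otherwise we will take whichever is easier to dissect. We will then plate 300 divided by that age's mean yield, rounded up, with spare embryos to cover variation among dishes.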